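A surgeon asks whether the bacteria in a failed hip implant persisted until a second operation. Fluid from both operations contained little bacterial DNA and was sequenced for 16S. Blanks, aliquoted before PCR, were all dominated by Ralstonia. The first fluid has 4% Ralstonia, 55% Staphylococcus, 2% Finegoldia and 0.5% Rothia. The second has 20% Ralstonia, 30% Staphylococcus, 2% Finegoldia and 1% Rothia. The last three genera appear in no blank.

**1. Why can't we say that all three genera persisted?**

Persistence requires a credible detection on both dates. Scarce reagent contaminants supply about one molecule per reaction or fewer, so luck decides which tubes receive them. Any one may enter a specimen and miss every blank. Being a plausible human organism helps little, since many contaminants are too.

**2. Which detections hold up?**

Ralstonia dominates the blanks consistently, so compare each genus with Ralstonia in the same fluid. Accept anything higher, omit anything below a fifth of it, and call the rest likely if absent from the blanks. The boundaries are 4% and 0.8% at the first operation, then 20% and 4%. Staphylococcus passes twice, making it the only supported candidate for persistence, although strain identity remains untested. Finegoldia is likely at first, but later indistinguishable from background, which does not prove clearance. Rothia fails twice.

**3. What if the blanks had shared no dominant organism?**

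We would amplify each extract several times, then compare operations using only genera that recur across replicates and that controls do not explain.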